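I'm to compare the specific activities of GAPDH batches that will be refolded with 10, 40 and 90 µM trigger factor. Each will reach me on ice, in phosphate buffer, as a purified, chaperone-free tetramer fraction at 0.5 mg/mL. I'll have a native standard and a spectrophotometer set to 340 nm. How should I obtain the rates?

These samples have different histories, so could some be slower to start? If so, a quick measurement would mistake their delay for weakness. That happens when GAPDH goes straight from a trigger factor mixture into the assay. Nearly folded subunits are rebound, assembly lags, and initial rates undercount more as chaperone rises. One then needs the steepest linear segment of a long trace.

But that delay requires unassembled subunits and a chaperone to catch them. My fractions will already be tetramers, with the trigger factor gone, so they start on the same footing as the standard.

I'll use ordinary initial rates. I'll add equal protein to each cuvette, read immediately, fit the early linear portion, subtract the blank and report activity per milligram.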